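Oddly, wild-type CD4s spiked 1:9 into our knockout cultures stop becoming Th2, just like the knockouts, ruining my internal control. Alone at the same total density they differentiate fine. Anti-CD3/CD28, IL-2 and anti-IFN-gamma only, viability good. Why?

Most likely your knockouts don't make enough IL-4. With none added, Th2 differentiation depends on the cells' own IL-4 building up and reinforcing GATA3. At 1:9, the wild-type producers are diluted tenfold, while the knockouts may still consume what they make. Both can therefore fail even if the knockout defect is cell-intrinsic.

To check, repeat with recombinant IL-4 at 10 to 20 ng/ml from the start, in wild-type, knockout and mixed cultures. If only the wild types recover, the knockouts also have trouble responding. If both recover, supply was probably limiting, but added IL-4 may also bypass an intrinsic defect. Read out GATA3 as well as cytokines, and measure IL-4 in unsupplemented supernatants at 48 to 72 hours.

The main alternative is that the knockouts release an inhibitor, such as TGF-beta or more IFN-gamma than your antibody can neutralise. Suspect this if added IL-4 fails to rescue the spiked cells. A ratio series helps, since suppression by a small minority of knockouts favours an inhibitor. Confirm by putting knockout supernatant on wild-type cells, then try blocking antibodies.

For a usable internal control, raise the wild-type share in unsupplemented wells to half or more, until they differentiate about as well as they do alone. Knockouts that still fail beside them have an intrinsic defect, while recovery of both points to their environment. To settle this in vivo, compare donors in 50:50 mixed bone marrow chimeras, again checking that the wild types respond.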